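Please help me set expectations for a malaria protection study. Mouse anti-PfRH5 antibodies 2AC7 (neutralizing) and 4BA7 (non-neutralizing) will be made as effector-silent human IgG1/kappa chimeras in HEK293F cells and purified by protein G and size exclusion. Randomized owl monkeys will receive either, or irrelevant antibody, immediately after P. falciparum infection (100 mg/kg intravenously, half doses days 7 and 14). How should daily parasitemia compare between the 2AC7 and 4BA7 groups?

The comparison depends on whether each antibody keeps its character after reformatting. Changing constant regions can occasionally shift affinity, but a chimera retains both mouse variable domains, and therefore the whole binding site. Anti-RH5 neutralization works by physically obstructing invasion, which needs no effector function. A large loss of potency would be required to erase the difference at your dose, and that is unlikely. Nor should the swap make 4BA7 neutralizing, since its epitope is unchanged. A growth inhibition assay on the purified lots against your challenge strain would confirm both.

Exposure also deserves thought, because RH5 is accessible only briefly during invasion and blocking it takes a lot of antibody. Assuming roughly 40 to 50 mL of plasma per kilogram, 100 mg/kg gives an initial concentration of about 2 mg/mL, falling to perhaps half that after distribution. This should be well above the concentration at which a potent anti-RH5 antibody halves growth in culture. Monkey antibodies against the chimera could speed its clearance later, but the first week or so should be largely unaffected, and your repeat doses support levels through the period when controls become ill. Saved plasma would help explain any late breakthrough.

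I would expect the groups to separate clearly. With 4BA7, parasitemia should rise much as it does with irrelevant antibody, probably reaching the treatment threshold in roughly one to two weeks, depending on strain and inoculum. Binding alone offers little protection when the antibody neither blocks invasion nor recruits effectors. With 2AC7, parasitemia should stay much lower, and may be undetectable on films in many animals, although some could show delayed, low-level infection or a rise as antibody wanes. That pattern would support invasion blockade as sufficient for protection at high antibody concentrations.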